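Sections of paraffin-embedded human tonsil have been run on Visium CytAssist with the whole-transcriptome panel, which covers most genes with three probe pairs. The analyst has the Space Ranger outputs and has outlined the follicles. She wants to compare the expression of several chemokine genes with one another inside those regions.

Each pair binds and ligates separately, so at abundance A, the expected total is A × (e₁ + e₂ + e₃), where each e is an efficiency. These can differ over a hundredfold. Three comparable pairs give 3Ae, whereas one working pair gives about Ae. Dividing both by three preserves the gap, while dividing by the number working gives Ae for each.

Therefore, inspect probe means across tissue-covered spots, drop those below 0.2 of their gene's highest, average the others per spot, and normalize. Working pairs still vary and the benefit is unproven, so compare with the summed results.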